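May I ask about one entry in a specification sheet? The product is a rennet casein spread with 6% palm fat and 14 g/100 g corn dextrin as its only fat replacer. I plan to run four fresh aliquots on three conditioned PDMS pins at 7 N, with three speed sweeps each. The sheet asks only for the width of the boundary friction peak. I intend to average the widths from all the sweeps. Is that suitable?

Yes, that is suitable for this spread and this quantity. Pooling causes trouble with full-fat, water-replaced and lactose-containing model spreads, because their boundary peak narrows and falls after the first sweep. An overall mean then understates the width for the intact material, so the first sweep has to be reported by itself.

Your recipe uses corn dextrin alone, at 14 g/100 g. At that level the peak width barely changes between sweeps on PDMS at 7 N, and width is all you are reporting. Whatever the reason for that steadiness, separating the sweeps would give you practically the same number.

Measure the width of each peak using one fixed definition and the same speed axis. Average the three widths within each aliquot, then calculate the mean and standard deviation of the four aliquot values. The number of replicates is four, since sweeps on one loading are not independent samples. Enter that pooled width on the sheet, along with the definition, load and pin material.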